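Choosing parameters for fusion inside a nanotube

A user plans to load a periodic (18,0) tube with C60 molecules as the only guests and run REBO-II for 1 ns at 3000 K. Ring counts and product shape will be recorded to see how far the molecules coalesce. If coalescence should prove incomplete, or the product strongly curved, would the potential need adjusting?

Check the elements present before editing anything. A parameter change is called for when cyclic hydrocarbons must become ribbons on this timescale, because their bound hydrogen obstructs fusion. In those runs, the attractive C–H exponent is raised from 1.4344 to 1.54 Å⁻¹, with care, since slightly more can produce clumps or cages.

Here the guests are C60 and the host is also pure carbon. The cell contains no C–H pairs, so that exponent contributes nothing to any energy or force. Changing it can neither speed up coalescence nor flatten the product, and a curved product cannot be a sign of excessive C–H weakening. The guests are cages to begin with.

If the molecules stay separate, make the ordinary checks on loading, starting distances, time step and temperature control. If those are sound, report the extent of coalescence reached within the simulated time.

Run with standard REBO-II, and record the ring counts and shapes as planned.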